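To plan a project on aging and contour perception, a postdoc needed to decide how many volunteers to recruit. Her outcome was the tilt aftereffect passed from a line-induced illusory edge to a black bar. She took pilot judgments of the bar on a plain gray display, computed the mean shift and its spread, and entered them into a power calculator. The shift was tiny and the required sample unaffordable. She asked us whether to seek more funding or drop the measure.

The size of a tilt aftereffect reflects, in part, how closely the test's background resembles the adaptor's. Her pilot switched from stripes to blank gray, which can nearly erase transfer even at identical mean luminance. Her budget may therefore rest on an unnecessarily small effect.

Before choosing either option, she should repeat the pilot with the bar lying across uninterrupted stripes. These should duplicate the inducers in orientation, thickness, separation and luminance, fall between their positions, and fill the same field. The same volunteers should also see luminance-equated gray and crosswise dashes as mismatched controls, plus stripes stopping unevenly before the bar to assess crossings. She should balance block order and score each condition as the change in perceived vertical from its own unadapted value.

If the paired comparison favors stripes, she should adopt them and recalculate recruitment from that condition's variability and the smallest age difference worth detecting. She should not borrow the much larger bar-to-bar effect. Existing evidence is too sparse to promise a particular gain, so the new pilot should include both age groups.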